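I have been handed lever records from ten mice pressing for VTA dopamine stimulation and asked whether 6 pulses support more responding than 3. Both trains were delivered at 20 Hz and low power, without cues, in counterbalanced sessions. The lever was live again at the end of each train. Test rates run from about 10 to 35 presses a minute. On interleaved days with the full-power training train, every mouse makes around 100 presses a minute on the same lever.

Counts like these arise from a loop in which a mouse presses, receives a train and presses again. The rate reflects both how strongly the train drives responding and how fast the animal can move. With immediate re-arming, even modest trains can push mice to their top speed, and different trains then yield the same count. In that case I would pilot a lockout of about 1 s from train offset, and perhaps a moderate press requirement.

These mice, however, can manage around 100 presses a minute, and their fastest test rates are about a third of that. Both trains leave plenty of room for an increase. Pressing speed is not hiding a difference, so I will compare the existing sessions as usual.

First, I will confirm that rates were stable across repeat sessions. Labs get different results with these schedules, so I will plot each animal beside its own training rate, which lets anyone check the available range in our setup.

Second, I will take the same settled window from every session and count presses, keeping those made during stimulation separate.

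Third, I will square-root transform the counts and average them to obtain one value per mouse per train.

Fourth, I will inspect the within-mouse differences, run a paired test and report the effect with its confidence interval.

Fifth, I will calculate each duration as (pulses − 1)/frequency + pulse width. The 6-pulse train lasts 0.15 s longer, so I will check that any advantage survives dropping presses made during stimulation. The shorter train is available more often, which means availability could not explain lower pressing for it.

My conclusion will apply to this power, frequency and schedule. I do not need to request new sessions.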